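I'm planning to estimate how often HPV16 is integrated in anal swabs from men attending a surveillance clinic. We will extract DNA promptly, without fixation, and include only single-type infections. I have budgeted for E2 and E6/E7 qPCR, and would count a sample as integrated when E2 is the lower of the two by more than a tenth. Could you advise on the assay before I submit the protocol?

Budget for four more targets. A virus that breaks outside your E2 amplicon keeps a normal ratio, which is the main reason that test loses about a quarter of integrations in cervical brushings. Tile E1, E2, E4/E5, L2 and L1 with 1–2 kb products, normalise each to E6/E7, and count a fall in any of them, starting with a cutoff of 0.9. Flag high-load negatives, where intact copies can mask an integrant. Anal swabs may show a different gain, so benchmark a subset against junction sequencing, then base your estimate on the full panel.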